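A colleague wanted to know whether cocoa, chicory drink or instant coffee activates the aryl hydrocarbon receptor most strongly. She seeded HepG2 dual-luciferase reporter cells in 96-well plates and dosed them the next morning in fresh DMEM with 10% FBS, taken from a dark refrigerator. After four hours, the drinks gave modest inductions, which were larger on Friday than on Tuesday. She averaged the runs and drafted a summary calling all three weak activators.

**Review:** The summary is premature, because the vehicle wells may have been strongly activated. DMEM alone can produce some two or three hundred times the AhR signal seen in phosphate-buffered saline (PBS), and darkness does not prevent it. FBS may remove a third of that signal on one occasion and almost all of it on another. This could explain both the modest ratios and the difference between days. Averaging cannot recover the hidden response.

She should repeat the exposure without culture medium.

After seeding normally the previous day, she should make up the drinks in warm calcium- and magnesium-free PBS. A pilot series starting at 10% by volume will identify doses that are neither toxic nor saturating. All wells need identical solvents, such as 10% water and 0.1% DMSO. Vehicle, drinks and a known agonist each need at least three wells with 10 µM CH-223191 and three without.

She should then draw off the medium, rinse gently with PBS, and add 100 µL per well. After four hours at 37°C, she should check that the cells remain attached, aspirate carefully and lyse. Fold induction is each well's firefly/Renilla ratio divided by the average vehicle ratio in that fluid. A drop with the antagonist supports AhR dependence, though an incomplete drop does not exclude it.

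The main comparison also needs repeating in pure adult human serum. Its background is only a little higher than that of PBS, yet agonists can swap places, so her conclusion must name the fluid. CYP1A1 mRNA can confirm hits in either.

Finally, she should measure vehicle in PBS, human serum and her original medium over several days, with and without antagonist, looking for a consistently low signal that barely falls. This matters because the approach rests on lightly replicated carcinoma cell work. She should claim neither fine rankings nor effects in people.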